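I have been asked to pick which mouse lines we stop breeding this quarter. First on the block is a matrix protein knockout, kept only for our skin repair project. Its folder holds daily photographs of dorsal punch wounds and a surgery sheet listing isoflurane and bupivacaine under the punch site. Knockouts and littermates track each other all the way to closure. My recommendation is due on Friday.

I can't retire it yet. Bupivacaine can slow early closure for days and remove the wild type's advantage without shifting closure day, so dosing everyone doesn't cancel it.

I need both genotypes randomised concurrently to bupivacaine or saline, with vet-agreed alternative analgesia throughout. For each mouse, I'll divide areas by day 0 area and integrate over days 0–5. Slower wild types and a smaller genotype gap under the drug would indicate masking. Labs report mixed results, so this checks our own conditions. Until then, I'll write "undetected under bupivacaine, possibly masked, unresolved."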